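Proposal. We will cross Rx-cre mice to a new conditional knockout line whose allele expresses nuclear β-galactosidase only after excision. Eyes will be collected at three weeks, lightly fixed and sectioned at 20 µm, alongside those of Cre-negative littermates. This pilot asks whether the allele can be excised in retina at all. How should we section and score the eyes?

Review. You will be sampling tissue that your tool may only partly reach, and missed cells can disguise an effect. Neutrophils that survive antibody depletion, for instance, may be why treated mice still degrade certain implants. Rx-cre likewise can spare cells outside nasal retina, so dorsoventral counts understate cell loss.

Your sections may well contain such cells, but you aren't estimating a loss or an efficiency. A patchwork of stained nuclei demonstrates excision just as a continuous sheet does, and unstained neighbours cannot undo that answer. Cut routine dorsoventral sections through the optic nerve head, stain both groups together, and score whether labelled nuclei appear above the Cre-negative background.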